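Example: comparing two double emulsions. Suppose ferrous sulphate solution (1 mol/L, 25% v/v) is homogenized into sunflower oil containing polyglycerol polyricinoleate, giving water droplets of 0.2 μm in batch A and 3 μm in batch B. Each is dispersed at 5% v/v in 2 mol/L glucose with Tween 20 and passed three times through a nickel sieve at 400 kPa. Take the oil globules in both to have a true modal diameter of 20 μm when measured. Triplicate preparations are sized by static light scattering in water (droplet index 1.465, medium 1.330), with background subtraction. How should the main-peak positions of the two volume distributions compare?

Equal globule sizes should give matching main peaks. However, the analysis assumes uniform oil, while these globules contain water droplets that scatter differently in A and B. To move the peak substantially, those droplets would have to shift the forward diffraction lobe. For a 20 μm globule, roughly thirty times the wavelength of red light, that lobe is set mainly by the outer diameter. Internal droplets mostly redistribute light to wider angles, which may add a spurious fine tail or minor peak that differs between batches. The obvious reading therefore holds, and both main peaks should lie close together at about 20 μm.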